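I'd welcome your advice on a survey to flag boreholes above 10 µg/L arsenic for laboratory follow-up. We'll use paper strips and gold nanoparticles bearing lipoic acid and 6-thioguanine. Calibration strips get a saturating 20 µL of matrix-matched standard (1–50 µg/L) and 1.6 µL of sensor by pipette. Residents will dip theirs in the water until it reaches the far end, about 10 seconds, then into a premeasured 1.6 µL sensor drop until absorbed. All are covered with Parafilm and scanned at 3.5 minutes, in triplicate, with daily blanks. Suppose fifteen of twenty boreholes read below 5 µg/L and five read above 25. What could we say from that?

The straightforward reading is that five boreholes are well above 10 µg/L and need laboratory follow-up, while fifteen screen below the limit.

That could be undone if dipping delivered very different amounts of water or sensor from pipetting, because the calibration would then not apply. The error would have to be large, though. A borehole truly above 10 would need to read at less than half its value to fall below 5, and one truly below 10 would need to read at least two and a half times too high to exceed 25.

Your procedure leaves little room for that. A wetted strip holds a volume set mainly by its dimensions and porosity, so wicking to the far end and adding a saturating 20 µL should load similar amounts. The sensor is premeasured at 1.6 µL and absorbed in both cases. Covering and development time are the same, the standards are matrix-matched, and triplicates should reveal an occasional poor dip. Small remaining differences could matter for a reading of 9 or 11 µg/L, but none of yours is near the threshold.

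The straightforward reading therefore holds. Report fifteen boreholes as below the screening limit when sampled, and flag the other five, a quarter of those surveyed, for laboratory measurement, advising their users to drink and cook with another source in the meantime.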